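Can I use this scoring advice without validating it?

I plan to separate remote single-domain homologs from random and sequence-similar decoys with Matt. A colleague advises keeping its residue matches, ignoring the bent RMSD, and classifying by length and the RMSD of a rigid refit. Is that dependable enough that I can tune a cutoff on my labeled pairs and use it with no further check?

You can rely on the choice of RMSD, but your fitted cutoff still needs a test.

Your comparison is just the kind for which the advice holds. Matt's bends pull decoy RMSDs down a long way, and the bent values sort remote homologs from decoys less reliably than rigid values from identical matches. You do not need to run a contest between them.

Use the N matches in the bent alignment, before the final pass adds short segments. Fit their unmodified Cα coordinates with one Kabsch rotation and translation, and calculate RMSD − mN. Pairs below the cutoff count as homologs. Pick the slope and cutoff that turn away the most random decoys at a sensitivity of at least 90%.

Those two numbers depend on your training pairs, which is why they need checking. Also look through the false negatives for hinged proteins, where the benefit of rigid scoring is unproven. Adopt the refit now, and set aside whole superfamilies, with both kinds of decoy, to test the finished classifier.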